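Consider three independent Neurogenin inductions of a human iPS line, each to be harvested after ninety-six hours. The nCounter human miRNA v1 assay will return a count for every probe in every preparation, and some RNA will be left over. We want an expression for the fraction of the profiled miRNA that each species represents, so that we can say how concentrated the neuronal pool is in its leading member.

A count reflects both how much of a miRNA is present and how well the panel responds to it. Write C = kN, where N is abundance and k is response. If k is nearly zero, even an abundant species contributes almost nothing. This kit misses miR-124 in one iPS line during early Neurogenin induction, and the reason is unknown.

Let S be the sum of detected counts and M the counts that the missed species should have given. The obvious share, C/S, exceeds C/(S + M) by a factor of 1 + M/S. Estimates from qPCR put miR-124 at roughly four-fifths of the neuronal profile, making that factor about five. Nothing in S reveals M, so confirming high counts cannot help. We must list the miRNAs expected biologically and assay those with no probe or background counts by qPCR, using the same RNA and controls lacking reverse transcriptase.

In qPCR, the signal crosses threshold when qNE^Cq = T, where q is the assay's response and E is amplification per cycle. Now assume that E is close to 2 and that q and T are comparable between assays. For a target t and an anchor a, which both platforms detect well, it follows that:

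Nt/Na = 2^(Cq,a − Cq,t).

Assuming also that the anchor's probe has a typical response, we obtain:

M ≈ Ca × 2^(Cq,a − Cq,t).

Normalize counts to the positive controls, and evaluate this in each sample for at least two anchors, such as miR-302a and miR-96. Average the values, report their range, and recompute shares and ranks over S + M.

Check that panel fold changes match ΔΔCq values referenced to 5S rRNA. This tests trends only, because constant k and q cancel between samples. Unequal responses could still push M either way, so the estimate is workable but approximate.

Our question concerns a percentage. We therefore replace the exponential term with the ratio from synthetic RNA standard curves, check the leader with each anchor alone, and report M as a qPCR-derived estimate.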